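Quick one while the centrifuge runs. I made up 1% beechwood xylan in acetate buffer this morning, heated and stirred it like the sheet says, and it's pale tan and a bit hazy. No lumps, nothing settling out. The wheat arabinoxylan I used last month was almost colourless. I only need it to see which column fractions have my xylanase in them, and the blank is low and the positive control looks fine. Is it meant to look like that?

Yes, that's normal. Beechwood xylan at 1% is usually pale tan and slightly hazy, because it carries a little residual lignin and dissolves less completely than the more heavily branched wheat arabinoxylan. With a low blank and a good positive control, go ahead and screen your fractions. Just swirl the stock before pipetting so that each assay gets the same amount.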